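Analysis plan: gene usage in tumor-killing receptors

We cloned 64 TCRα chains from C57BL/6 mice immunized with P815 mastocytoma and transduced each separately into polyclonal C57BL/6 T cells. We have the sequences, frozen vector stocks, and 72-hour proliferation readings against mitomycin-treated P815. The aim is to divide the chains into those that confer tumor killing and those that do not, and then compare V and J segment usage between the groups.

Before assigning groups, screen every chain against both P815 and MHC-matched splenocytes, advance those that pass either assay, and assign labels by killing. T cells can kill a tumor without measurably dividing in response to it, possibly because it offers little costimulation. The existing readings could therefore put about half of the killers in the negative group and distort the gene comparison.

1. Treat DBA/2 splenocytes, which share H-2d with P815, and control C57BL/6 splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C. Wash three times. Plate 300,000 with 100,000 responders in round-bottom wells.
2. Treat P815 and syngeneic EL4 with 50 µg/mL for 60 minutes and wash. Plate 50,000 with 100,000 responders in flat-bottom wells. Include responders alone.
3. Culture triplicates in 200 µL for 72 hours, read with a tetrazolium assay, and repeat independently.
4. Analyze each assay separately by ANOVA with Tukey's correction. A pass requires an allogeneic response significantly above the chain's own backgrounds and the allogeneic responses of untransduced and vector-only cells.
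5. Advance chains with a pass in either assay, since some may respond only to tumor.
6. Incubate their T cells with untreated fluorescent tumor cells at 2:1 for 24 hours. Stain with propidium iodide and divide dead fluorescent targets by all fluorescent targets. Label a chain a killer if it kills significantly more P815 than control T cells do and spares EL4.
7. Test some double failures for killing too, and mark the rest as untested. Tabulate both proliferation results against killing, then compare gene usage among chains with measured killing status.

The expected loss rests on limited evidence, so we will report how many confirmed killers were found only with splenocytes. A splenocyte response alone will never earn a positive label, because it may reflect an antigen that P815 lacks.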